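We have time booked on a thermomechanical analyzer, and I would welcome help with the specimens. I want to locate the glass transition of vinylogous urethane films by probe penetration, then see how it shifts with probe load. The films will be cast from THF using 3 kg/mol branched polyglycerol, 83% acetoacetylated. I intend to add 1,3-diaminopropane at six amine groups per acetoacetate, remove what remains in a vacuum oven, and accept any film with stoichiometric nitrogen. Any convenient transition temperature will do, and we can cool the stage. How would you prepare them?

Crosslink with 2,2′-(ethylenedioxy)bis(ethylamine) (EDO) at 1.2 amine groups per acetoacetate. In this polyglycerol, 1,3-diaminopropane (DAP) at 2.4 or more lowers the glass transition temperature (Tg), even once the surplus is stripped off. The change is in the film itself, so using a probe instead of a calorimeter does not avoid it. Your acceptance test would miss it too, because nitrogen stays near one per acetoacetate as Tg falls.

EDO gives a plateau instead, as does Jeffamine D230. Expect a Tg roughly 50 to 70 °C below DAP's maximum. A job requiring that maximum would call for DAP held near 1.2, but yours does not.

For each film, dissolve 83 mg of polymer in 9.6 mL of THF and add 0.288 mmol of EDO, about 43 mg. Cast in a 5 cm Teflon dish and evaporate overnight at room temperature. Cure under vacuum for 1 hour at 85 °C, then strip under vacuum at 150 °C for 15–60 minutes. Cut the specimens for all your probe loads from these EDO films.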